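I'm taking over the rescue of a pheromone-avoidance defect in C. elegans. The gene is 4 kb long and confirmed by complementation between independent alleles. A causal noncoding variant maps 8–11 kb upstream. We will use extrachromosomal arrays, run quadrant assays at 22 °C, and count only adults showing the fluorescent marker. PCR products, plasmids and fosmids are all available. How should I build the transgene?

Array loss comes to mind first, but counting only fluorescent adults keeps animals that didn't inherit it out of the score.

The harder matter is deciding how much of a locus to take when I know that something acts on it from a distance. It's tempting to treat the farthest known element as the edge. But that element is known only because it varies, and indispensable ones that don't vary could lie beyond it or on the opposite side.

The natural construct here would run from 12 kb upstream to just past the gene. It would have almost no downstream DNA, and I have no evidence that this is dispensable. Should it fail, I couldn't tell a short clone from a mistaken hypothesis. A longer span might provide missing enhancers or simply keep the gene from being silenced.

I therefore won't use the mapped interval as the boundary for rescue. My first injection will be overlapping fosmids giving about 25–40 kb on both sides, at roughly 10 ng/µL each. The range is borrowed from one locus, so mine may need less or more. I'll make parallel lines with each fosmid, the compact construct and marker alone, three per mixture, and assay each three times. If only the combination rescues, I'll trim each end. If nothing does, I'll widen the span or try complex genomic carrier DNA before questioning the gene.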